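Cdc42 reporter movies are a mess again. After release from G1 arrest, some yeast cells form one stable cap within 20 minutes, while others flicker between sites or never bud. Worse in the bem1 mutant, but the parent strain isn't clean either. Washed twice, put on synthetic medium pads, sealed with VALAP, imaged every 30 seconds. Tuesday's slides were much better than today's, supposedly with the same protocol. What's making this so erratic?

Uneven release is the likeliest cause, assuming you arrest with alpha factor. Two washes can leave enough pheromone to hold some cells in G1 with wandering caps, especially in a bar1 background. The bem1 mutant polarizes poorly anyway, so it would suffer most.

- For a cleaner release, wash three or four times in warm medium, changing tubes, and add about 50 µg/ml pronase. Always arrest at an OD600 near 0.2 to 0.3 for the same time, around two hours.
- Pads may be drying or running short of oxygen. Pour them fresh with complete medium and 2% glucose, seed sparsely, leave an air pocket inside the VALAP and hold the temperature steady.
- Light stress can disperse caps. Halve the excitation or image once a minute.

Next run, keep some released cells in liquid and leave one pad region unilluminated, then count buds at 60 minutes. Poor budding everywhere implicates the arrest or release, poor budding only on the pad implicates mounting, and failure only in imaged fields implicates light.

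If the parent stays erratic, skip the arrest and follow cycling cells in a concanavalin A coated dish, timing from cytokinesis. Once the parent behaves, any remaining flicker in bem1 is probably your phenotype.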